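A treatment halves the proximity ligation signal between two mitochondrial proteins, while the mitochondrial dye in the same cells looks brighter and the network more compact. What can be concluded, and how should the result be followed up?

You can conclude that fewer proximity events are detected, but not yet that the proteins have separated. My first suspicions would be the compaction, which can merge neighbouring spots and cause undercounting, and the dye itself. MitoTracker Red CM-H2XRos at 500 nM can lower PLA counts, so treated cells that take up more might lose more spots. Other dyes and doses are less certain. Lower protein abundance or poorer antibody access could also halve the signal. Brighter dye may simply reflect packed mitochondria, so it does not establish higher membrane potential or mass.

Start with the existing images. Count in three dimensions, and compare spot size and total PLA intensity per cell. Fewer, larger spots with similar total intensity suggest merging, which you can confirm by diluting the primaries until spots separate. Check also that the brighter dye is not bleeding into the PLA channel and raising the threshold.

Next, repeat the PLA with and without dye in both conditions, and rely on the dye-free counts. Measure both proteins by blot and immunofluorescence, and mitochondrial volume with an antibody marker on parallel coverslips. Include an unrelated protein pair in the same compartment. If that signal halves too, a general change in access or morphology is likely. A short time course helps, since a loss that precedes compaction is hard to blame on crowding.

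If the drop persists without dye and is specific to your pair across three independent experiments, with protein levels and mitochondrial content unchanged, report reduced proximity. Support it with co-immunoprecipitation or FRET before claiming dissociation, and use non-quenching TMRM with an FCCP control if membrane potential matters.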